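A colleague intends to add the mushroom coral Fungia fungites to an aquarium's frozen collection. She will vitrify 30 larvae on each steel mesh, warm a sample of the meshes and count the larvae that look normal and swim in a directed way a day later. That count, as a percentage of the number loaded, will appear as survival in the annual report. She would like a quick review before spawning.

The counting criteria are good, but undersized bodies meet them too. Mesh-vitrified Lobactis scutaria larvae swim normally with a third to a half of their usual volume, probably as fragments that each get counted, and Fungia fungites appears to give small swimmers as well. She should photograph swimmers and untreated larvae of the same batch and age against a scale, fit ellipses, and compare volumes using V = (4/3)πb²c, with b and c half the long and short axes. Unless the volumes agree, her report should give swimmers recovered per larva loaded, plus relative volume.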